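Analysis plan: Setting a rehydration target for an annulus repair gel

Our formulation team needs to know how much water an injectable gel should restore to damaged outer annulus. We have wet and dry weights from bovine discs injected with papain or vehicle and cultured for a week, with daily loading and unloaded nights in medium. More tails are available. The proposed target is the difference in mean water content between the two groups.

Cultured control annulus can become wetter than fresh tissue, so the proposed target could replace water that was never lost. Findings differ among laboratories, and we will check this locally before formulating.

We will randomize discs within each new tail to papain, vehicle or sampling on dissection day. The target will be day 0 minus papain water content, estimated within animals with a confidence interval. Vehicle minus day 0 will quantify swelling separately. If the target's interval lies within a preset margin around zero, there is no meaningful deficit to restore.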